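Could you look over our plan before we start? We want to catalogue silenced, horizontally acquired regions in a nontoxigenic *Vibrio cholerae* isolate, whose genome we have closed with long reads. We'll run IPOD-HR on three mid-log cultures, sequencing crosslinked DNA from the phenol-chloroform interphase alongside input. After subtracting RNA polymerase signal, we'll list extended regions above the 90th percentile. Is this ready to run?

Most people would worry that acquired DNA will be missing from the reference, but your own closed genome takes care of that.

My concern is that you keep one layer of an extraction and use it to speak for all bound DNA. Whenever part of a target separates differently from the rest, the retained material underrepresents that part. In flies lacking parkin, for instance, isolating mitochondria hides most of a damage mark, probably because the damaged organelles end up in discarded fractions.

Your interphase corresponds to that mitochondrial pellet. Any complexes that avoid it will score low, and you would take their DNA for unbound.

In *V. cholerae*, AT-rich acquired regions overlapping H-NS binding often do give sustained negative signal, probably because the complexes partition elsewhere. Positive domains are also silent, but are GC-richer and enriched for metabolic genes, so your list would look credible while omitting much of what you want.

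Call both signs. After the usual pass, multiply the scores by −1, recompute the thresholds and call again, keeping the lists separate. Require each negative domain to be depleted against input before polymerase subtraction, which can itself dig troughs at active genes. Then keep those with low polymerase occupancy and agreement among cultures as your leading H-NS candidates.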